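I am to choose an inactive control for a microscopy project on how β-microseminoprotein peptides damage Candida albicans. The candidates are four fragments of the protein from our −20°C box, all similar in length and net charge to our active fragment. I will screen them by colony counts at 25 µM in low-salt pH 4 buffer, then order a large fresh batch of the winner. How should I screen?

A poor physical match is what people normally criticise in a control peptide, but length and charge are already similar. What bothers me is that I would be treating the silence of one old sample as a property of the substance. A sample can be silent because something inhibitory has attached to it, and that passenger comes along however carefully I make the buffer. A new preparation needn't carry it.

Calcium is a known inhibitor of these peptides. By picking whichever freezer tube kills least, I might simply pick the most inhibited one. Then I would pay for a fresh batch of a supposed negative control that kills my cells.

Acid and a recipe without calcium won't protect me. Stored β-microseminoprotein peptides can look inert under just those conditions, probably owing to bound traces of calcium, and they regain killing with EDTA. So I will test each candidate as it is and after premixing with 25 µM EDTA, on about 10,000 cells for four hours at 37°C. Replicate buffer-only and EDTA-only tubes will provide the respective baselines, and our active fragment with EDTA should show that the assay works. Any candidate that kills either way is out. I will retest the rest with 50 µM EDTA against 50 µM EDTA alone before choosing one to order.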